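How ordinary is a standard stock? Blackleg fungi are classified by the lesions they cause on canola carrying a resistance gene. Some plant backgrounds weaken that resistance, for unknown reasons, so a fungus that the gene recognises seems to defeat it.

The liver cancer line HepG2 makes almost no RNA for the widespread enzyme NSD1. Silencing that gene probably removes next to nothing, inviting the conclusion that other enzymes cover for it. In both cases, the stock's peculiarity passes for a finding.

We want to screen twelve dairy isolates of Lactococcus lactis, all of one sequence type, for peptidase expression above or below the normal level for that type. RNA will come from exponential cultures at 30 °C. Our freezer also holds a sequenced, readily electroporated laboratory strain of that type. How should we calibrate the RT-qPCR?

The obvious calibrator is another convenient stock, whose oddities would be credited to the isolates. Bacteria that accept DNA readily may lack restriction-modification systems, whose methylation can also alter transcription.

In group B Streptococcus, about 90% of the clonal CC17 lineage carry such a system, SagCOH1II, which raises nanR transcription. The easily transformed BM110 lacks it, making ordinary relatives look like overexpressers. For our peptidase this is only a suspicion, and any shift could go either way.

Compare intact restriction-modification genes across all thirteen genomes, confirm activity by methylation-sensitive digestion, and look for recognition sites just upstream of the peptidase gene. If the active systems match, use the laboratory strain. Otherwise, calibrate against an isolate with the commonest set, and include a carrier and a noncarrier in every run.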